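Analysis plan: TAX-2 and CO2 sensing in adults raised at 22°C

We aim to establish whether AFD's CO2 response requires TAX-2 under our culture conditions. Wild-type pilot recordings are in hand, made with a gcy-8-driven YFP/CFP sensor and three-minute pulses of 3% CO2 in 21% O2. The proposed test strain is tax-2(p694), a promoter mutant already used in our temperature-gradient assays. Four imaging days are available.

Image the null tax-2(ot25) alongside p694, and analyze three response phases separately. Abnormal behavior does not show that p694 eliminates TAX-2 from AFD. It enhances the late rise that the null lacks, and both retain some response, so one allele or one summary number would mislead.

Expect weak gcy-8 expression in ot25. Retain dim cross progeny, verify alleles by sequencing, extend exposures, and match wild-type settings to each mutant. Spread 10–20 animals per genotype across the four days, including mock switches.

Each endpoint is (Rf − R0)/R0, with windows adjusted on the pilot traces.

- The dip compares 10–30 seconds after onset (Rf) with 30–10 seconds before it (R0).
- The rise compares the pulse's last 30 seconds with the 30 seconds preceding onset.
- The spike compares 8–16 seconds after removal with 16–8 seconds before it.

Declare a phase missing only where noise would permit detection of a normal one. Judge requirement from the null, giving shared defects the greatest confidence. Report disagreements as unexplained, with AFD-specific rescue as the follow-up.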